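**Study guide: attachments**

Anything fixed to a molecule can obstruct its work.

In zebrafish RNA imaging, a guide RNA steers Cas13 protein to a transcript. A dye on the guide's protein-binding end can abolish labelling, probably by upsetting folding or recognition, although the dye still shines.

In Toxoplasma, a fluorescent degradation tag on a kinase can impair gliding before degradation is triggered, probably through bulk. Destroying the kinase then lowers gliding no further, so it seems unnecessary for movement.

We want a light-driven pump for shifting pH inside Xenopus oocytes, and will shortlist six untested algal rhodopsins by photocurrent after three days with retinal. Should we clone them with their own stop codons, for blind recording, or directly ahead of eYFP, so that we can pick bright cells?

The second route judges each molecule through an altered copy, which may be disabled yet visible.

| Carrier | Attachment | False verdict |
|---|---|---|
| Guide | Dye | Target absent |
| Kinase | Degradation tag | Dispensable |
| Rhodopsin | eYFP | Cannot pump |

Keep the stop codons, because direct C-terminal tags can abolish photocurrent, though the evidence is essentially one pump. Shrinking the tag helps the kinase, but even epitopes can silence a rhodopsin. Untagged protein may also reach the surface poorly. Before dropping a candidate, therefore, also test it with an N-terminal leader from the gastric H+/K+-ATPase β-subunit and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP.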